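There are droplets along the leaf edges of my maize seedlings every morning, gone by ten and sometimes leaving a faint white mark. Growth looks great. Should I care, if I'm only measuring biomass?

No, this is guttation, which is normal in healthy maize seedlings and won't affect your biomass comparison. At night, when transpiration is low, the roots keep loading solutes into the xylem and water follows. The resulting pressure pushes a little sap out through pores at the leaf tips and edges. It is most obvious with warm, moist soil and humid air, and the droplets disappear once the morning air dries them and transpiration picks up.

The white mark is the small amount of mineral and organic material left when a droplet evaporates. Its mass is negligible beside that of the seedling, so there is no need to wash it off before drying and weighing. With growth looking good, I wouldn't change the watering, feed or humidity either.

The one place it could matter is fresh weight, since droplets can add a little to a very small seedling. Blot the leaves or harvest after they have dried, and keep to the same time of day, because tissue water content also changes between dawn and afternoon. Work through one block at a time, rather than one treatment at a time, and weigh each shoot straight after cutting. For dry weight, just put the plants in paper bags at 65 to 70 °C until the weight stops falling, usually two to three days, and let them cool in a desiccator or a sealed box with silica gel before weighing.

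You may notice that some trays or genotypes produce more droplets than others, and that any plants kept drier stop altogether. That is expected, although a tray that is consistently dry when its identically treated neighbours are dripping is worth lifting to see whether it is being missed at watering. The only change I'd act on is heavier crusting together with browning leaf tips, which would suggest checking the feed strength and flushing the pots with plain water. Faint marks on green leaves need no attention.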